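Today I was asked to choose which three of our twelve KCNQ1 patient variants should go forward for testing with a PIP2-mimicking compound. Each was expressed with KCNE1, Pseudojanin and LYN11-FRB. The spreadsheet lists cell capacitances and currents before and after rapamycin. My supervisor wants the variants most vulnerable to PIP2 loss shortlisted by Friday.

Normally I would rank by rapamycin response, but that could discard my best candidates. Pseudojanin works before recruitment, so the most vulnerable variants may already be almost silent.

I first need each variant recorded with dead Pseudojanin plus anchor, alongside active enzyme plus anchor, keeping fluorescent cells however small their currents. Using drug-free pA/pF, I will calculate basal inhibition = 1 − (active mean / dead mean). Large losses belong in my ranking, and those variants' ratios describe only leftover current. Not every lab sees this suppression, so my shortlist waits for our own check.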